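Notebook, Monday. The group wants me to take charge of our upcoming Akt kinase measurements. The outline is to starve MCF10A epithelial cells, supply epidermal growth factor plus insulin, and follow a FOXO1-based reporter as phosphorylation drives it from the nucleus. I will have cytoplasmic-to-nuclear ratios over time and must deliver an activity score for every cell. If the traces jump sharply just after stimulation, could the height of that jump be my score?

The jump is tempting because it would be so easy to measure. But in starved MCF10A cells given this combination, the reporter doesn't become Akt-specific for about an hour. I would be putting Akt's name on a response that I can't assign to it alone. At least the first hour has to stay out of my calculation.

What do I need in order to trust the rest? The later signal does report Akt in these cells, and I should set its boundaries with inhibitors. I'll reserve wells for vehicle, a titration of MK2206 and a titration of ipatasertib. Both drugs inhibit Akt, so I want the period in which each holds the response down.

I also shouldn't stop filming at two hours. The reporter may be saturated for around 4–8 hours, in which case matching ratios could hide unequal activities.

I'll record for 40 hours and pencil in 8.5–40 hours for scoring. Once I have trimmed that window to fit both inhibitor series, I'll deliver each cell's median ratio within it.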